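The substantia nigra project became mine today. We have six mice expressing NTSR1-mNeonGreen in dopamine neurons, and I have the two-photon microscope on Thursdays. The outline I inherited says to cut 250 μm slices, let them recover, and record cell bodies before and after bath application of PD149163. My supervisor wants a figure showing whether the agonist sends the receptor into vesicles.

For that figure, I need receptors still on the membrane when I begin. Slicing probably spills endogenous neurotensin, so plain recovery could use up part of the response, even in healthy neurons.

The essential purchase is therefore SR48692, a reversible blocker. I'll keep slices in 1 μM for their half hour at 33 °C and the whole wait at room temperature. Each leaves it only to go under the objective, into drug-free, carbogenated ACSF at 32 °C.

Won't some come along? Yes, but 10 μM PD149163 should still give a clear response. I just can't trust the onset kinetics.

I'll take one stack before agonist and four more at quarter-hour intervals, scoring vesicle-sized puncta against that slice's first count. Slices given nothing, and slices left in blocker, should stay level or dip, with stimulated ones pulling away by 15–30 minutes. Crisp membranes with a sluggish response would mean washing longer.

The benefit hasn't been quantified, so my first Thursday will also include agonist on unprotected slices.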